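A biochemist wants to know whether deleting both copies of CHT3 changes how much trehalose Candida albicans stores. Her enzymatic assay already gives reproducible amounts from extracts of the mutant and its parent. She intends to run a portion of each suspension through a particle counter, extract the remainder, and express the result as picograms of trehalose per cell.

Most people would grow both strains in YPD broth and divide trehalose by the counter reading. Consider where that reading comes from. Cht3 helps digest the septum joining mother and daughter. When they remain joined, N cells form N/m particles, where m is the mean number of cells per particle.

If each cell holds q picograms, the calculated content is Nq/(N/m) = mq. The mutant-to-parent ratio is thus multiplied by m(mutant)/m(parent), which can mimic extra storage.

That factor disappears when the strains separate equally well. They do not in YPD broth at 30°C or 37°C, even in stationary phase, but they appear to on nutrient-poor Winge agar at 30°C.

It follows that she should grow both on this agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) at 30°C for 24 hours, restreak for 14 more, and collect directly into PBS for washing and counting. Because the evidence is slim, she should confirm similar m values microscopically on a few hundred particles each. Her trehalose result will then describe plate-grown cells and should be labeled accordingly.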